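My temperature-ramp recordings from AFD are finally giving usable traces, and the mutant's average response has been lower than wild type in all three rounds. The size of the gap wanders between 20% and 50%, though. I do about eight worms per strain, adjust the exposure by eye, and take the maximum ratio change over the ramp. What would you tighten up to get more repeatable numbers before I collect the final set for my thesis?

Sampling noise is the likeliest cause: with eight worms per strain, a true 35% gap could easily read as 20% or 50%. Three rounds agreeing in direction is encouraging.

1. Collect about 25 worms per strain over at least four days, blinded and interleaved, and include day in the analysis.
2. Fix exposure and illumination, avoid saturation, and subtract background from each channel before taking ratios. Compare baseline brightness first, since a sensor driven by gcy-8 can be dim in mutants lacking TAX-2/TAX-4 signaling. If yours is dim, use a longer exposure for both strains.
3. Standardize age, feeding and cultivation temperature, and record within minutes of leaving the incubator, because AFD's threshold adapts. Log temperature beside the worm.
4. Replace the maximum, which noise inflates, with the mean over a preset temperature window. Measure onset temperature too, since a shifted threshold can mimic a weaker response.

Try the new analysis on your existing traces first, then lock it before the final set.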